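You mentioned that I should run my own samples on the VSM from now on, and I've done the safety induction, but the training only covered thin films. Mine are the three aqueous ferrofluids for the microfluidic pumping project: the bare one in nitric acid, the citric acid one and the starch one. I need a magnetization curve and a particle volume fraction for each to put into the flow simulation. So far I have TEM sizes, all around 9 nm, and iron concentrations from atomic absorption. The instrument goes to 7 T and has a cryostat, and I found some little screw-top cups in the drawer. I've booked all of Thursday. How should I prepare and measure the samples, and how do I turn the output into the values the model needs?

Measure them as sealed liquids at your pump's working temperature. You can skip cooling, since freezing stops particle rotation and can destabilize the fluids.

Before Thursday, check that the cups are meant for liquids and tolerate nitric acid, with no wetted metal. The sample chamber may be under reduced pressure, so weigh a filled cup before and after half an hour in a vacuum desiccator. If it leaks, use a heat-sealed plastic tube. Fill completely, typically 30 to 100 µL, because bubbles let the liquid slosh. Record the sample mass, and weigh a known volume of each fluid for its density.

On the day, check the calibration standard, centre each sample at about 1 T, and run a full loop to ±7 T. Use 1 to 2 mT steps within ±20 mT, about 20 mT steps to 0.5 T, and coarser ones beyond. Allow an hour or so each, including a water-filled cup as the blank. Expect no hysteresis at 9 nm. A small apparent coercivity usually comes from trapped flux in the magnet, so oscillate the field to zero and repeat the low-field sweep.

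Subtract the blank and divide the moment by the fluid volume, remembering that 1 emu/cm³ is 1 kA/m and 1 Oe is 79.6 A/m. Get the saturation magnetization, Ms, by fitting the high-field data to M = Ms(1 − a/H) + χH, where the last term separates out any paramagnetic iron. Take the initial susceptibility from the low-field slope. If that exceeds about 0.1 in SI, correct the field to H − NM, with N roughly a third for a cup as tall as it is wide. Give the model the tabulated curve or a Langevin fit.

Estimate the solid volume fraction from your atomic absorption results: divide mg Fe/mL by 3750 for magnetite or 3400 for maghemite. Ms divided by that fraction should give a core magnetization of roughly 250 to 400 kA/m. Check this especially for the citric acid fluid, because warm, concentrated citric acid can etch particles into dissolved iron and tiny paramagnetic fragments that atomic absorption still counts. If it falls well below the other two and has a positive χ, use Ms divided by the core magnetization as its volume fraction instead. Take the starch fluid's core value if the cores are alike, and state that assumption.

For viscosity, use the hydrodynamic fraction, estimated with DLS, which will be much larger for starch, or better, measure viscosity directly.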